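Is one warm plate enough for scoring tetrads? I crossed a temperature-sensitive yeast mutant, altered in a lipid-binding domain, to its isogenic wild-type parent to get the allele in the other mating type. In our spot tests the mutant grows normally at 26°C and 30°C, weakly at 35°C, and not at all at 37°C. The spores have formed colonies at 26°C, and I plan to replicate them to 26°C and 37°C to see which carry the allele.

Growth on a warm plate reflects both damage to the protein and the cell's response to heat. If heat raises the level of a ligand such as PI(4,5)P2, a binding mutant may fail at 35°C yet recover at 37°C, so uncharacterized alleles need an intermediate plate. You already have the profile of this allele in this background, however, and it grows worst at 37°C. Go ahead with your two plates, including both parents as controls. Score after two days, expecting two sensitive spores in each complete tetrad.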